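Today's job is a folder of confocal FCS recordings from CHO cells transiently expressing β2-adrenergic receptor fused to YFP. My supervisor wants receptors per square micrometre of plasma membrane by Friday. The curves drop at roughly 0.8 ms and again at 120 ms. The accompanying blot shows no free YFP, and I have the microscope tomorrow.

That clean blot doesn't make the early drop blinking. Intact receptor on internal membranes can also cross my focus, and a blinking fit would count it as surface protein.

I'll fit the sum of slow 2D and fast 3D diffusion, multiplied by a photophysics factor initialized at 5–10 µs. Tomorrow I'll double the pinhole diameter: diffusion should take longer, while blinking should barely change.

If it's diffusion, I'll estimate density as (1 − f)N/(πw₀²), using fast fraction f, particle number N and focal radius w₀, and noting that this assumes equal brightness.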